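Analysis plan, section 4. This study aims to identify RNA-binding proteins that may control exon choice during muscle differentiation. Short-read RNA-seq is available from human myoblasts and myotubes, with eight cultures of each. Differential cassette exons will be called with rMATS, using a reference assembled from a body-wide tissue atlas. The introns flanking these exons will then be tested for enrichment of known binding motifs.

A hasty analysis would search for motifs beside exons that are never alternatively spliced in these cultures. Since rMATS takes its event templates from the reference, isoforms from other organs can add many significant calls without any new reads. Some will be real, while others will describe absent structures, and tightening the P threshold will not eliminate the latter.

Entry into the motif analysis will therefore depend on evidence for both paths. Each must fit a transcript documented by long reads or independent muscle data. Otherwise, both inclusion junctions and the skipping junction must each carry split reads. Stages will be pooled to preserve complete switches.

We will also analyse the same alignments with a reference limited to isoforms supported at either stage. Events will be paired by coordinates, permitting swapped path labels. Atlas-only calls will be flagged and retained if supported.

Because this screen has not been validated as a filter, we will report unsupported calls divided by all significant calls for each reference across read-count thresholds, and confirm key exons by RT-PCR.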